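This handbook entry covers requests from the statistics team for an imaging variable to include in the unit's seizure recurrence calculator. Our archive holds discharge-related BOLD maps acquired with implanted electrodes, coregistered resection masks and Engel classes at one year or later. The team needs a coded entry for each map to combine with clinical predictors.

A quick "peak removed, yes or no" code would assign high risk to many people who do well, and the calculator would inherit that error.

1. Threshold positive responses at z > 3.1 and cluster P < 0.01. Export maps whose two highest cluster peaks satisfy 0.0813·z1 + 0.6135·(z1 − z2) > 1, because ambiguous maps predict poorly.
2. Code "suggests poor outcome" only when surgery removed no significant cluster. A surviving peak is a useful warning only in that circumstance.
3. Code "indeterminate, secondary cluster" when the strongest cluster survived intact but another was resected. Success is common here, though unassured, possibly because electrode artefact masks the true focus.
4. Code "indeterminate, overlap" when the strongest cluster enters the cavity and its spared peak is within 2 cm. Keep both indeterminate codes apart from the others, since merging badly dilutes the warning.
5. Code "peak removed" where that applies, without implying cure, because about half still fare poorly.
6. Validate merged and unmerged codings against our archive, because the evidence is narrow and other units' experience is mixed.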